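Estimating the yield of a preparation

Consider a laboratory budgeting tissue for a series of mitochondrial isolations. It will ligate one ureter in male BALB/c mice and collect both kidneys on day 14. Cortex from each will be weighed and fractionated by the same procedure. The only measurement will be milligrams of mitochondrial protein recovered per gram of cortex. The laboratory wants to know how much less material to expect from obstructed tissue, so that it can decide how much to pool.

The natural approach is to subtract each obstructed kidney's yield from that of its partner, and here that approach is sound.

A comparison between sides misleads when the partner kidney has itself changed in the quantity being measured, because any shared change cancels. This happens with ADP-stimulated respiration on succinate, which falls to about half the sham rate in contralateral cortical mitochondria. Estimating that loss requires time-matched, sham-operated mice.

This laboratory, however, is measuring only protein yield. In this strain and sex, at this time point, contralateral yield is like that of shams. In the expression (obstructed − sham) − (contralateral − sham), the second term is therefore approximately zero, and the difference between sides gives the required estimate. A normal yield says nothing about how well the mitochondria work, but the tissue budget does not depend on that.

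Calculate the difference within each mouse, and report the mean with its confidence interval. Then divide the protein needed by the obstructed yield per gram, and pool that mass of cortex.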